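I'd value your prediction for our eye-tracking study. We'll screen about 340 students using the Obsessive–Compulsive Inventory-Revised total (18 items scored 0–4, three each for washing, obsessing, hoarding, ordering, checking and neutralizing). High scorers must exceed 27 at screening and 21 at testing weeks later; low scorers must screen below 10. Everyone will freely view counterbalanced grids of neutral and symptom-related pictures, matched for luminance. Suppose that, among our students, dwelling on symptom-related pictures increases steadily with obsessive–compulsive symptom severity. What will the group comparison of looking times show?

If I imagine this comparison coming out flat despite good counterbalancing and luminance matching, I end up looking at group assignment, which neither control can check. The groups would have to differ in questionnaire total while barely differing in obsessive–compulsive severity.

Hoarding offers one route, because it is now classified separately but still counts towards the total. Its three items, though, supply at most 12 points. Someone screening at 28 or more must therefore have at least 16 from the other subscales, while a low scorer has at most 9 from everything. Even at testing, a high scorer needs at least 10 points outside hoarding. Those are the worst cases. More typically, I'd guess that hoarding contributes roughly 5 or 6 points to a total in the thirties, leaving a gap between groups of 20 or more on the remaining items. It could change who qualifies near the cutoff, but it can't make these groups alike.

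I also wonder whether some high scorers were just having a bad week at screening. Their scores will tend to drift down, but requiring more than 21 at testing removes those who fall furthest. The low group has no stated second cutoff and may drift up by a few points, yet it would have to rise by well over ten on average to approach the high group. That seems very unlikely within weeks.

Given your premise that dwelling rises steadily with severity, I predict that the high scorers will look longer at symptom-related pictures than the low scorers, and will give them a larger share of their looking time relative to neutral pictures. That should appear as a group by picture type interaction. Its size and statistical significance will depend on how steep the relationship is and how many students qualify, but your selection should give a well-separated contrast.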